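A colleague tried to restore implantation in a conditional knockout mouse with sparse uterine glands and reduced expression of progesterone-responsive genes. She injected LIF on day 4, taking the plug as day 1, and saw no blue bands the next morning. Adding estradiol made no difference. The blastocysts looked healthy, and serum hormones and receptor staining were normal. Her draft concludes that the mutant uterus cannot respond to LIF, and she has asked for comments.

The conclusion goes beyond the evidence, because both attempts tested the same day. LIF needs a progesterone-primed uterus, and a blunted response can slow that priming without stopping it. Normal hormones and receptors do not exclude a delay, and estradiol cannot substitute for priming.

Before using more protein, she should compare day 4 and day 5 mutants with day 4 controls. If low Ihh, Hdc and Fst recover while high Ltf subsides, the window has moved. For a day 5 match, she should inject 50 µg LIF intraperitoneally at 09:00 that day and score blue bands and COX2 on day 6, beside vehicle-treated mutants. The one-day lag is known from a single line, and waiting is unlikely to help if her markers never recover.

Decidualization needs its own comparison, using day 7 rescued mutants and day 6 controls. If it is weak, she can hold both genotypes in diapause by ovariectomy and daily progesterone, then activate with estradiol and LIF to test longer priming. For now, the draft should say only that LIF failed on day 4.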